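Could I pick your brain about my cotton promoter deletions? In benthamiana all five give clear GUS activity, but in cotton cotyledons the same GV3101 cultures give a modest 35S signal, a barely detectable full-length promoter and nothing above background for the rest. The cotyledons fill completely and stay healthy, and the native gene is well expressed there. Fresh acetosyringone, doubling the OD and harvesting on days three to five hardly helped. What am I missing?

Most likely GV3101 is costing you signal. It works well in benthamiana but can deliver poorly in cotton, and if 35S is only modest, weaker promoters will sink into the background. You can't call the deletions inactive yet.

I'd tackle the possible causes in this order:

1. T-DNA transfer is poor. Filling only shows that the liquid got in, and more bacteria won't necessarily overcome a poor match between strain and host. Try LBA4404, which can give roughly ten times the signal in upland cotton cotyledons, though the gain may differ with your cultivar and promoter. It also provokes more wound response, so if your promoter responds to stress, EHA105 is the compromise. Use an OD600 of about 0.8, checking that their resistances suit your plasmid. Use freshly expanded cotyledons, about 7 to 10 days old, and keep the plants at 22 to 25°C, since warm cotton rooms suppress transfer.
2. The readout is too insensitive. If you're staining, switch to a fluorometric MUG assay and take readings over several hours. If you already use MUG, move the fragments into a dual luciferase vector such as pGreenII 0800-LUC (which needs pSoup). It has much lower background, and its Renilla control corrects for delivery.
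3. Cotton phenolics are inhibiting GUS or quenching the fluorescence. Extract cold with about 2% PVPP and 10 mM mercaptoethanol, and assay promptly.

Compare the three strains with just 35S, the full-length promoter and a promoterless control. While they grow, mix a positive benthamiana extract with either uninfiltrated cotton extract or buffer. A lower signal with cotton means the extraction needs fixing too. Use intron-containing GUS, because Agrobacterium can express the intronless version, which could also flatter your benthamiana results.

Return to the deletions, all in one strain, once the full-length promoter is roughly tenfold above background, using at least six seedlings per construct. If a key deletion removes wound or defence motifs such as W-boxes, recheck it with a gentler strain, since the lost activity may reflect infection. If 35S becomes strong but your promoter stays weak, the fragment may lack an enhancer or leader intron that it needs in cotton. If everything stays weak, try cotyledon protoplasts, or map the deletions in benthamiana and confirm the key ones in stable cotton hairy roots, provided the gene is expressed in roots.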